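How much of a lump is cancer? Calipers placed around a small tumour in a mouse's cheek also grip normal muscle. They can report a sizeable volume where almost no tumour exists, and repeating the measurement simply repeats the error.

In mice fed fish oil, a drug that blocks lipid metabolism can deplete a tumour's cancer cells without shrinking it, probably because fluid and dead tissue fill the space. Size then exaggerates the surviving cancer. Both measurements credit a whole to one part.

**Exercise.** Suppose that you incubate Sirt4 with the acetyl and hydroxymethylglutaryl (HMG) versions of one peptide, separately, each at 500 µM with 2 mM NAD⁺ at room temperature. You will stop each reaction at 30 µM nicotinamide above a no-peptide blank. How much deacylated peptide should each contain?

**Solution.** Again a total stands in for one component, and any other contributor will inflate it. Nicotinamide is the lump, deacylation the cancer, and NAD⁺ hydrolysis the extra bulk. Answering 30 µM twice would wrongly make the yields equal.

The proportions have to be measured. Acetyl peptide runs near 1:1, so expect about 30 µM. HMG peptide, though a genuine substrate, stimulates hydrolysis while staying modified, which a no-peptide blank cannot reproduce. Only about 40% of its nicotinamide reflects deacylation, so expect about 12 µM.

That fraction rests on one peptide. Quantify your product by HPLC against standards, divide by blank-corrected nicotinamide, and multiply later readings by this ratio.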